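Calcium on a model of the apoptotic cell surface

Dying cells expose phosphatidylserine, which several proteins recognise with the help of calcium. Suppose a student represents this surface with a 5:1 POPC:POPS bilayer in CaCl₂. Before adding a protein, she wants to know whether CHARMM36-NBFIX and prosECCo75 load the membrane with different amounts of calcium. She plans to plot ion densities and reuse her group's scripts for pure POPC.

The serine headgroup carries a carboxylate, a binding site that a script written for POPC can miss. Calcium contacts this headgroup in both models and can prefer the carboxylate under NBFIX, so omitting it distorts the comparison.

The student should select phosphate, carbonyl and carboxylate oxygens, or simply all lipid oxygens. She then counts each Ca²⁺ within 0.325 nm of that selection once per frame. After confirming that ions come and go repeatedly, she plots the mean count per lipid against the concentration in water remote from the membrane.

Density curves cannot replace this count. On pure POPC, they look similar in the two models even though NBFIX binds far fewer ions.

Nor should she carry over the pure POPC ranking, in which NBFIX binding is weaker and briefer. In 5:1 POPC:POPS, the affinities are similar, and NBFIX exaggerates the order parameter response of phosphatidylserine. On curved pure POPS, NBFIX is the stronger binder. She should expect comparable loading in her mixture and quantify it with the carboxylates included.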